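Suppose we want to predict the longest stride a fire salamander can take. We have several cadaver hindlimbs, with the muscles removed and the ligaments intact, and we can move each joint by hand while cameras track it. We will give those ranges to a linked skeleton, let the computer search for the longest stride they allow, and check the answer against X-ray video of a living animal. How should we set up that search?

You will be tempted to make the cadaver limits hard stops. But ordinary walking has been measured, in one fire salamander at least, at about 20° more hip extension than pooled cadaver hips from other individuals reach. Your search could forbid an everyday step.

Comparing total swing won't warn you, because the totals are similar. Both endpoints sit further toward extension, and foot placement depends on endpoints. Nobody yet knows whether that shift is real movement or a measurement offset, so you can't just add 20° either.

Pool your hips, screening for leftover muscle and sparse sampling. Then subtract their greatest extension from the filmed animal's peak. If there is an excess, have a colleague independently redo the pelvic registration and X-ray alignment for that pose and the nearest cadaver pose. A gap that vanishes or falls within the repeat error counts against neither. If it survives, try comparing your predicted stride with whole strides from living animals.

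We will report the cadaver-bounded stride as an estimate, and keep longer strides needing roughly 20° more extension as unconfirmed candidates.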